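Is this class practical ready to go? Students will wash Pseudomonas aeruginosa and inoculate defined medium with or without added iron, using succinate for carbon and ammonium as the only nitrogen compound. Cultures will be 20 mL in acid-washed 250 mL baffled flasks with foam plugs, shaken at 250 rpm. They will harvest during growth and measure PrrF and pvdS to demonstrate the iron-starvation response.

Best answer: With any dropout medium, ask whether the cells retain enough metabolic capacity to react. P. aeruginosa respiring nitrate anaerobically can nearly stop growing without iron and yet show little induction, probably because that way of life is so costly in iron. There, calprotectin added to replete medium can work better, though accounts conflict and you would have to check it in your strain.

That difficulty depends on the cells living by nitrate respiration. Your medium contains no nitrate, and shallow cultures shaken in vented, baffled flasks will be respiring oxygen. Under those conditions, leaving out iron is an established way to induce both transcripts.

Run it as written. Have the students split one washed inoculum between the two media, and report PrrF and pvdS relative to the iron-supplemented flask.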